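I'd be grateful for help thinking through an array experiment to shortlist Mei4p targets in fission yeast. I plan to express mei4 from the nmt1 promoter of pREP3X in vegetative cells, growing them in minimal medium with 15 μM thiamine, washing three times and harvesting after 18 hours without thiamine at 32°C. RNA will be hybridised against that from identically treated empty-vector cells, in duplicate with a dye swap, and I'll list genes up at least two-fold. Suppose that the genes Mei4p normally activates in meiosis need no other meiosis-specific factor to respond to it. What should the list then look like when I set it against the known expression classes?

I start from Mei4p's normal job, which is to drive the middle wave of meiotic transcription, around the nuclear divisions. If its targets need no other meiotic factor, they should respond in vegetative cells provided enough protein is made. The nmt1 promoter comes on roughly 10–12 hours after thiamine removal and is strongly active by about 16, so 18 hours seems sensible. The empty-vector culture accounts for the thiamine shift.

I do wonder about Mmi1, which marks mei4 RNA for destruction in vegetative cells. To spoil the experiment, it would have to remove nearly all the output of a very strong promoter on a multicopy plasmid. I expect it to reduce expression without preventing it, although any targets that are themselves Mmi1 substrates could be under-represented.

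Could excess Mei4p also occupy sites normally used by Sep1p and Fkh2p? Forkhead recognition sequences are similar, so some crossover is plausible. But those factors regulate a few dozen mitotic genes, whereas the middle class contains several hundred. The mitotic genes are also already expressed in the control, making a two-fold rise harder to achieve than for a nearly silent meiotic gene, and some are normally induced in meiosis anyway. This could add a minority of doubtful entries, but is unlikely to change the overall pattern.

I therefore expect a list dominated by middle meiotic genes, probably numbering in the low hundreds as a rough estimate, with forkhead FLEX-like motifs enriched upstream. It should include familiar targets such as spo6 and the mde genes. Nitrogen-starvation, pheromone-response and early genes should show little enrichment, and late genes should be a small group, some induced indirectly through downstream transcription factors. I'd give priority to the middle genes that also lose induction in a mei4 deletion meiosis.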